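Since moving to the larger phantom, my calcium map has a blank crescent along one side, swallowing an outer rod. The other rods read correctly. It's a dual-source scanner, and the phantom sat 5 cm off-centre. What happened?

Part of the phantom almost certainly fell outside the second tube's field of view. On a dual-source scanner, one detector covers 50 cm but the other covers only about 26 to 35 cm, depending on the model. Calcium can only be calculated where both have data, so an off-centre phantom loses a crescent on the side furthest from the isocentre.

You can confirm it by opening the high and low kV series, or displaying the dual-energy field circle. The crescent's inner edge should follow a circle centred on the isocentre, and the missing rod should still appear in the full-field image.

Recentre the phantom with the lasers, check both table height and lateral position, and rescan. Keep every rod 1 to 2 cm inside the circle. With a 33 cm field, for example, rods should lie within about 15 cm of the isocentre, and your offset used up as much as 5 cm of that. If the rod still won't fit, move it to an inner hole or scan again with the phantom shifted to bring it inside. Sequential scans at two voltages give the full field, but need their own calibration.

Enlarging the reconstruction field won't recover that rod's calcium value, because the second measurement is missing. The other readings are fine to keep, provided those rods sit clear of the boundary.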